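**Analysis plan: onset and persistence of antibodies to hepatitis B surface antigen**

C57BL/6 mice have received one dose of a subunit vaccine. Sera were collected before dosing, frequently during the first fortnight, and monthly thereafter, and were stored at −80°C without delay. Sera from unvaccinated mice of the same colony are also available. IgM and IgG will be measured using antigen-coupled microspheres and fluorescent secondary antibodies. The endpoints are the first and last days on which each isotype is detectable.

**Rationale.** Both endpoints depend on weak signals. Complement remaining active in stored serum can reduce these about two- to tenfold, shortening the apparent response even when strong controls pass. Higher dilution alone will not be relied upon, since it can reveal plentiful IgG while leaving sparse IgM undetected. Support for heat inactivation is limited and varies across laboratories, so anyone following this plan must complete the pilot first.

**Pilot.** Representative early, peak, late and negative sera will be split. One aliquot will be held at 56°C for 30 minutes before dilution. To protect IgM, study aliquots will be heated no longer and only once. Pairs will be assayed together for each isotype in a twofold series from 1:20 to 1:160. Interference will be suspected if the ratio of heated to unheated median fluorescence clearly exceeds the ratio in negatives, or if untreated serum reads higher when diluted.

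**Thresholds.** Positivity will require a reading above the mean plus three standard deviations of about 25 negative sera matched for isotype, treatment and dilution. Unheated thresholds will never be applied to heated samples, because heating can raise background and create false positives.

**Main run.** We will select the condition giving the clearest gap between weak positives and negatives, provisionally heated serum at 1:20, and apply it to every time point. Heating will be omitted if it fails to widen that gap or damages the antibodies.

**Verification.** Heated samples must lose signal steadily on dilution, with antigen-free microspheres near background. Separate heated aliquots will receive guinea pig complement at about 4 units per 240 µL of diluted sample. A drop toward unheated values, with IgG restored by reheating, will implicate complement. IgM may recover partly or not at all. Altered epitope accessibility may also contribute to any gain.

**Reporting.** Subthreshold samples will be recorded as not detected under these conditions. A negative neutralization test, which can be less sensitive, will not overrule weak binding.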